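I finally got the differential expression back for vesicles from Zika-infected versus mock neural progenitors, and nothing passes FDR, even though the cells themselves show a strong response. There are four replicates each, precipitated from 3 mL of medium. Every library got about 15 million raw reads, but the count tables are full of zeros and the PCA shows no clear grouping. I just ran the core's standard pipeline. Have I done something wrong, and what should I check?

You probably haven't made an analysis mistake. My best bet is that 3 mL of medium gave too little RNA, so the libraries contain few distinct host molecules despite 15 million reads. That produces random zeros and an unstructured PCA, and it doesn't show that the vesicles are unchanged.

Start by asking the core for the MultiQC report and RNA input amounts. For each sample, follow the reads through trimming, unique mapping and gene assignment, and look at duplication and genes detected. High duplication with few genes, differing between replicates, points to low input. If subsampling to half the reads finds nearly as many genes, deeper sequencing won't help.

The next possibility is that most reads went elsewhere. Heavy trimming losses suggest adapter dimers, while abundant rRNA calls for depletion and many intergenic reads suggest DNA carryover, which needs DNase. Map the unaligned reads to Zika too, because precipitation collects virions, which could swamp the infected libraries. That wouldn't explain sparse mocks, though.

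The cheapest problem to fix is a pipeline mismatch. Standard settings can discard short inserts or use the wrong strandedness or trimming for a low-input kit. Good mapping with poor gene assignment should send you to the strand setting and annotation first. Also check whether the library used poly(A) selection, which misses much fragmented vesicle RNA.

If the counts are usable, keep genes with about 10 counts in at least four samples, exclude viral reads from normalisation, and rerun DESeq2 or edgeR. Colour the PCA by assigned reads and preparation batch. Testing your cellular response genes as a set may reveal a shift that individual genes cannot.

If the libraries really are sparse, you will need new ones. I would pilot 20 to 30 mL per replicate, concentrated and purified by size exclusion, with DNase, a low-input total RNA kit with UMIs, and a medium-only blank. Sequence that shallowly before repeating the full experiment.

If Zika took a large share of reads, size exclusion won't fix that. Try adding RNase A at 1 U/mL to clarified medium, mocks included, then heating at 56°C for 1 hour and spinning out denatured protein before isolation. Heat opens flavivirus virions to digestion, while surviving vesicles shield their RNA. This works for West Nile virus but is uncertain for Zika, so check viral and host RNAs by RT-qPCR with and without treatment.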